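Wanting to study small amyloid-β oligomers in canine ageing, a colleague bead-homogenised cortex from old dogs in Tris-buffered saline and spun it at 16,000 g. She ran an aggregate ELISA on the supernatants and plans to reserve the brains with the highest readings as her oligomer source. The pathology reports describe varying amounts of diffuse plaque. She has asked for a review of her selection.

Her highest readings may mark the brains with the most loose plaque. Homogenisation probably breaks diffuse deposits into fragments that remain suspended at 16,000 g, so an oligomer-poor brain can come first. She should spin part of each supernatant at 100,000 g, assay both parts in dilution series and calculate the sedimentable share from their concentrations as 1 − C100/C16. For small aggregates, she should select on C100, which may reverse her ranking. The supporting evidence is limited and comes from mice, so this check must settle the matter for dogs.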